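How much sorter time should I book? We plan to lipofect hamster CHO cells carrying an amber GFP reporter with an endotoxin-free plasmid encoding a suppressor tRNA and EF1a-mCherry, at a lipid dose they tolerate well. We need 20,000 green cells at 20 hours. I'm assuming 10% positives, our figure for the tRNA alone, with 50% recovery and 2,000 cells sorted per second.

Toxicity often upsets such schedules, but your cells tolerate the dose.

I'd question borrowing a yield from a gene working alone when it will now have a busy neighbour. Transcription units on one molecule can interfere, even if they use different polymerases. In lipofected human cells, a strong Pol II cassette can push the fraction showing Pol III tRNA activity below 2%, while the marker looks normal. In CHO this is only a suspicion, but if your EF1a cassette does likewise, you'll have plenty of red cells and too few green ones.

Allow provisionally for tenfold fewer positives. At 1%, you need four million cells and about 35 minutes per sample, plus setup. Before booking, compare the tRNA-only plasmid, the combined plasmid and a two-plasmid mixture at equal copy numbers, using promoterless filler. Score green cells as a percentage of all live cells at 20 hours. If the mixture does better, co-transfect the marker and book from that percentage.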